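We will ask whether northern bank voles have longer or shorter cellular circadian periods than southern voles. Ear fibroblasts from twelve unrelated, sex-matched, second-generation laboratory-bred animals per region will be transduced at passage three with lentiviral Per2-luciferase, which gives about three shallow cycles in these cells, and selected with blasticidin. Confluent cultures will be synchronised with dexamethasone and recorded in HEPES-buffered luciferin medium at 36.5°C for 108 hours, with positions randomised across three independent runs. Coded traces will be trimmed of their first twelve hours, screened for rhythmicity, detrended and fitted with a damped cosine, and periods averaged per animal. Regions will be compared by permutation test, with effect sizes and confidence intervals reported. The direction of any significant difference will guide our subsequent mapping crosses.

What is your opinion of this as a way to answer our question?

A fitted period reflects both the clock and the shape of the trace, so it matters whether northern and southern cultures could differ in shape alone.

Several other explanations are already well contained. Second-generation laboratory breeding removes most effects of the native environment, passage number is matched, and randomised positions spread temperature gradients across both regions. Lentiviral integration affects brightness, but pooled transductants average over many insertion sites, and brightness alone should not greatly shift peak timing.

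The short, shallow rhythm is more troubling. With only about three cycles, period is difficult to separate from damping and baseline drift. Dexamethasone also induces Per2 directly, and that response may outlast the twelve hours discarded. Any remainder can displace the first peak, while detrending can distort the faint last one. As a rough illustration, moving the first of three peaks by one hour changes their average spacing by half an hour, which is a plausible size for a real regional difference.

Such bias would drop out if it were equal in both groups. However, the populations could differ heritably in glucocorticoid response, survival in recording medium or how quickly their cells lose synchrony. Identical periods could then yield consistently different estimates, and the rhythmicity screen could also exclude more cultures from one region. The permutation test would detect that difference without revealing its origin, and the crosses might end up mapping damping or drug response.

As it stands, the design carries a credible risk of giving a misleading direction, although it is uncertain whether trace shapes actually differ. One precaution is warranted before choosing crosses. The smallest useful check is to ask whether the direction survives measuring the same traces in other ways. A slower clock should space out every landmark of the cycle. A waveform that changes between cycles moves its peaks, troughs and flanks by different amounts, and three shallow cycles cannot average that away. One estimator could then make northern periods significantly longer while another makes them significantly shorter. A second sinusoidal fit would be a weak test, because it assumes the same shape.

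Alongside the damped cosine, calculate the mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings, using hours 24 to 96 for all five. Keep the estimates separate, average each per animal, and compare regions with 10,000 permutations and a Bonferroni correction. Report all five differences, with the fraction passing the rhythmicity screen in each region so that unequal exclusion is visible. This needs no new cultures.

If the directions agree, even with some short of significance, use that direction for the crosses and state the range of sizes. If only one estimator shows a difference, treat it as tentative. If significant differences oppose each other, the direction is unresolved and should not guide the crosses, since nothing identifies which estimator is correct.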